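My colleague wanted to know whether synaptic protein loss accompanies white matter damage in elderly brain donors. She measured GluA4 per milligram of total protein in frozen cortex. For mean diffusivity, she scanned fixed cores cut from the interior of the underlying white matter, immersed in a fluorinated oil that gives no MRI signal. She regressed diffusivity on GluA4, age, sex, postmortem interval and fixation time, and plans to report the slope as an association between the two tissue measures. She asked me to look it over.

Her analysis is suitable. Pairing a synaptic protein with diffusivity in older brains does call for care when the protein is assayed in cerebrospinal fluid and the scan is of a living head. There, big ventricles may dilute the protein and also mix rapidly diffusing fluid into white matter voxels. Those effects together can imitate a biological link, so one refits each protein's model with ventricular volume adjusted for head size.

Both of her measurements, however, come from excised tissue. GluA4 is expressed against the total protein in a piece of cortex, so the donor's fluid volume cannot dilute it. The cores have no ventricle beside them, and the surrounding oil contributes nothing to the signal. Neither route is open, and adding ventricular volume could simply remove some of the degeneration she wants to study.

I told her to keep the model, inspect the residuals as she normally would, and give the GluA4 coefficient with its confidence interval. Her proposed wording, an association between two measures in postmortem tissue, can stand.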